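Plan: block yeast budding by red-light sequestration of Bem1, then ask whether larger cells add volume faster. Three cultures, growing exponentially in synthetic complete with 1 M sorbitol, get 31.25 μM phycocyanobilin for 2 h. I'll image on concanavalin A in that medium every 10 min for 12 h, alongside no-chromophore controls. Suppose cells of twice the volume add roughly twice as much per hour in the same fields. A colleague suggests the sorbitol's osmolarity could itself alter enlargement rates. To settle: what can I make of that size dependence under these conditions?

Your colleague's mechanism is real. A jump to 1 M sorbitol draws water out of yeast and pauses growth until glycerol accumulates, and even adapted cells can grow somewhat more slowly. But your cultures are already growing exponentially in sorbitol and stay in it for imaging, so there is no osmotic step to recover from. Large and small cells in the same field also share the same medium. If sorbitol slowed them all by, say, 20%, the twofold ratio would be unchanged.

To create your result, sorbitol would have to act selectively by size. If growth were otherwise constant, it would need to halve the rate of small cells relative to large ones. Even if growth otherwise followed surface area, which predicts about 1.6 times the gain for twice the volume, it would need to favour large cells by roughly a quarter. Wall stress does vary with radius, so some interaction is conceivable, but adapted cells regulate their turgor, and nothing here suggests a bias that large.

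I also wondered whether size could be standing in for time, since blocked cells get bigger as the recording proceeds. Comparing different sizes in the same fields over the same intervals removes shared drift in temperature, nutrients and illumination, and your existing traces let you do that.

You can therefore conclude that, in these budding-blocked cells and over the sizes measured, volume gain is roughly proportional to volume. That means an approximately constant fractional growth rate, as expected for exponential enlargement. Plot volume gain per hour against volume, and report the slope as the specific enlargement rate in synthetic complete with 1 M sorbitol. The absolute rate may differ in other media, but sorbitol is not a good explanation for the size dependence, and you don't need a sorbitol-free arm to make this claim.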